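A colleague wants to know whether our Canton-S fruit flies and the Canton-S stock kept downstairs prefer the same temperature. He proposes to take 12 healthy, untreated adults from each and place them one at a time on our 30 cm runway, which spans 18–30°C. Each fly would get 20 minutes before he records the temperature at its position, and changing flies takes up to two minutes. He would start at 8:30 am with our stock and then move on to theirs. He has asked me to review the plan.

Cut each trial to three minutes and run all 24 flies between 2:30 and 4:30 pm, alternating the stocks. For single adult Canton-S flies on a 30 cm gradient, a reading at three minutes gives about the same mean as one taken after 10–20 minutes.

The proposed schedule lasts nearly nine hours, and Canton-S flies choose warmer temperatures as the day goes on. The downstairs stock would therefore look fonder of warmth even if the two were identical. At five minutes per fly, including handling, the whole comparison fits into two hours. Let the gradient equilibrate for 10 minutes beforehand, recheck it between flies, and keep the lighting constant.

On reading this, he asked, "Does anyone know why so short a wait is enough?"

Probably each fly has found its preferred temperature by then, but that is an inference, since a stable mean could conceal small later movements. His question concerns stock means, which hold either way. We will use three-minute trials in one afternoon.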